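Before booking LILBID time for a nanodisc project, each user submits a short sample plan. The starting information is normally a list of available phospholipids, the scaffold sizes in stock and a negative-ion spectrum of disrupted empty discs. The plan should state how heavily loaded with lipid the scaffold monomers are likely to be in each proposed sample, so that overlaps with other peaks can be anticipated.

Scaffold adduct counts gain nothing from anionic or hydrogen-bonding headgroups, despite the strength of such interactions without water.

1. Assign dioleoyl phosphatidylcholine, phosphatidylglycerol and phosphatidylserine the same heavy load, because exchanging these headgroups changes little.
2. Keep dimyristoyl and dipalmitoyl phosphatidylcholine in that class, since their retention also stays high.
3. Choose dimyristoyl phosphatidylglycerol where overlap threatens, because it leaves roughly half as much. Smaller discs reduce this further.
4. Verify your ranking with empty discs at constant laser energy, because the supporting evidence is narrow.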